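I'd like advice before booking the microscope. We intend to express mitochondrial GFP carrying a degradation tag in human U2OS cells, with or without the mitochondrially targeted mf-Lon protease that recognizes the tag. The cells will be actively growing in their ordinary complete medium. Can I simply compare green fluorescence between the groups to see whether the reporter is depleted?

Image both groups in their usual medium at identical settings, and compare background-corrected mitochondrial fluorescence per cell. That is the right approach here.

Growing cultures give a misleading negative in W303 ade2-1 yeast, which cannot make adenine and show loss of overexpressed tagged mitochondrial GFP only after their supply dwindles. You are using U2OS cells, where mf-Lon produces partial reporter loss in ordinary medium without any induction. Expect dimmer mitochondria with some signal remaining, and book the session as planned.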